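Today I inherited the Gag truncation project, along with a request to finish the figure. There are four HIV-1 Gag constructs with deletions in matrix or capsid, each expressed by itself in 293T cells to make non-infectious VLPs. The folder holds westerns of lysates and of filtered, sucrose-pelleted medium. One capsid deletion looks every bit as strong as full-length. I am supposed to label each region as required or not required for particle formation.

I can't write "not required" from that lane. Gag that never forms particles can pellet convincingly, perhaps by riding on membrane scraps. How often is unknown, so I have to look.

I'll repeat the transfections with full-length and empty-vector controls, fix at 48 hours, and get thin-section electron micrographs, including the healthy-looking mutant. Round buds and free shells near 100 nm would earn the label. If I see only dense membrane patches, I'll image the pellet before writing "required under these conditions." Meanwhile, my figure will say "pelletable Gag released."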